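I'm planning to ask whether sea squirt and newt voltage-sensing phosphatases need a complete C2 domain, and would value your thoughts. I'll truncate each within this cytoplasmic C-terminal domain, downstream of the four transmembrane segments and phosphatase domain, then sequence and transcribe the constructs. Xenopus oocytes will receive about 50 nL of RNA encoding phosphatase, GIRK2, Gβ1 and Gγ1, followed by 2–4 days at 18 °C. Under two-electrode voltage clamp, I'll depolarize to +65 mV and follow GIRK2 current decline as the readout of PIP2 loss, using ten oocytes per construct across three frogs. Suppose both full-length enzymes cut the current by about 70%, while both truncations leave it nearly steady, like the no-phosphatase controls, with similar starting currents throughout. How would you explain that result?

GIRK2 current responds to plasma membrane PIP2, so a steady current means that depolarization removed little of it. The steady no-phosphatase controls exclude appreciable rundown, while similar starting currents argue against poor channel expression or PIP2 already being depleted at rest.

A protein absent from the surface would give the same flat trace. For that to explain the result, however, both truncations would have to lose nearly all surface expression, since a moderate reduction would still give a slower decline. The four transmembrane segments are intact, and the sea squirt voltage sensor reaches the surface even without its entire cytoplasmic region. Near-total delivery failure in both proteins is therefore unlikely, although recording sensing currents would check it directly.

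Loss of catalysis has a much more direct basis. The C2 domain packs tightly against the phosphatase domain, helps position it at the membrane and contributes a loop beside the active site. Cutting into it should disrupt that unit even though the catalytic cysteine remains.

The likeliest explanation is that both enzymes need a complete C2 domain for voltage-driven PIP2 dephosphorylation. The truncated proteins probably still reach the membrane and sense voltage, but hydrolyse too little PIP2 to close GIRK2.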